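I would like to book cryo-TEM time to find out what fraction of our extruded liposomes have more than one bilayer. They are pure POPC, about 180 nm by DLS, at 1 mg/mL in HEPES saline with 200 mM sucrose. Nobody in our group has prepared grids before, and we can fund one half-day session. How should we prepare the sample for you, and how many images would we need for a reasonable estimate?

Ideally, make a fresh batch at about 5 mg/mL without sucrose, and aim for 100 to 200 usable images. Your 200 mM sucrose reduces contrast, and 1 mg/mL often leaves holes empty because liposomes stick to the carbon.

- Keep the hydration, freeze-thaw and extrusion steps unchanged. Concentration and buffer can affect lamellarity, so if the number must describe your exact preparation, concentrate that gently by centrifugal filtration and accept the poorer contrast.
- Don't dilute the existing batch into plain saline, because osmotic mismatch can alter the vesicles.
- Bring about 100 µL of each version, plus matching buffer and the DLS results. Prepare them within a day or two and keep them at 4 °C, never frozen.
- Request staff grid preparation when booking, ideally with freezing and screening before your half day. A usual start is 3 µL on glow-discharged holey carbon, making four to six grids. Applying sample twice helps if holes are sparse.

Counting 400 liposomes gives at worst ±5 percentage points at 95% confidence, while 100 gives ±10. At three to five per image, that fits a half day with good grids. Pixels of 0.3 to 0.5 nm will resolve neighbouring bilayers.

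Sample many squares on at least two grids, because thin ice excludes larger liposomes, which are more often multilamellar. Record diameters, and score concentric bilayers separately from small trapped vesicles.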